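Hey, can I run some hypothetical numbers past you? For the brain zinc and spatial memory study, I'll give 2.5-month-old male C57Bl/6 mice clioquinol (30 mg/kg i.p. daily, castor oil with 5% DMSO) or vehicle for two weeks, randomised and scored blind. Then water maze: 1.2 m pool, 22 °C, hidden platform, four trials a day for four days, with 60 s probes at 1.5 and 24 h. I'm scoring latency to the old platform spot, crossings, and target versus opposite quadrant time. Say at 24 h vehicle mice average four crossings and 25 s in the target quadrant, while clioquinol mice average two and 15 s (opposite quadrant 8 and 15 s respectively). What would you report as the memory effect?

I'll follow the platform's location from learning through to your score. It first has to be encoded during training, and a mouse that never learned it would look the same at 24 h as one that forgot. The training curves and 1.5 h probe separate those possibilities. That first probe also teaches the mice that the platform can be absent, but one minute without it is unlikely to erase four days of learning, and the controls retain their preference after the same exposure.

Next, the memory has to become swimming, and I wonder whether clioquinol could slow the mice or reduce their motivation. Halving the distance swum could halve crossings and lengthen latency with memory intact. However, a slow mouse that remembers should still favour the target. To erase that preference, the mice would need to spend much of the probe floating or circling the wall, or be too slow to get there. Two crossings on average suggest that they reach the area and swim away from the wall, so I think this is unlikely. Speed and wall time from the same tracks will check it.

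Finally, swimming becomes time in four quadrants, and I can account for all 60 s. Controls spend 25 s in the target, 8 s opposite and about 13.5 s in each neighbour. Treated mice spend 15 s in the target, 15 s opposite and an average of 15 s in each neighbour, which is chance performance.

I would report that clioquinol impaired spatial memory performance at 24 h, leaving no detectable target preference. Target occupancy fell from 42% to 25%, and the target-minus-opposite difference fell from 17 s to zero, with halved crossings as supporting evidence. I would avoid calling it a 40% memory loss, because chance is 15 s. If acquisition and the 1.5 h probe are normal, I'd describe it more specifically as impaired long-term retention.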